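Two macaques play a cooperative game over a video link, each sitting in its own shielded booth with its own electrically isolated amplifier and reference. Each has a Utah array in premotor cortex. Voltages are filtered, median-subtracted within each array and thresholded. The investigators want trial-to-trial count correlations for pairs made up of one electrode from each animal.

Every pair spans two electrically separate animals, so its electrodes share no tissue, reference or amplifier.

To see why that matters, write each count within a task condition as N = S + A, where S counts spikes and A counts background crossings. If background is independent of spiking, Cov(N₁, N₂) = Cov(S₁, S₂) + Cov(A₁, A₂).

Within one array, background surviving median subtraction can trip both thresholds together. The last term is then positive, which is the reason to whiten voltages before detection. Here there is no shared electrical background to produce that term, so the ordinary estimator applies: r = Cov(N₁, N₂)/√[Var(N₁)Var(N₂)]. Independent false crossings only enlarge its denominator.

Align the two clocks and count the existing crossings in matching trial windows. Standardize each channel's counts within condition, check for slow drift and calculate Pearson correlations across trials. Resample whole trials for confidence intervals. Report these as multiunit correlations, remembering that shared sights and coordinated movements can make two brains covary.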